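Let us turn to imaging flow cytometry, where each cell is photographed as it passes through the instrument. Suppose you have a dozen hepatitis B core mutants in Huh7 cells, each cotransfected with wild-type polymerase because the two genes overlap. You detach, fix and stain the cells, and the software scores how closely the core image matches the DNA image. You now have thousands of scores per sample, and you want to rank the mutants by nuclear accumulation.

That ranking depends on a choice you made at the bench. Polymerase supplied from another plasmid tends to hold core in the cytoplasm. Add plenty to complement every cell, and a mildly nuclear mutant may blend in with wild type. Collecting more events only measures the biased distribution more precisely.

So begin with polymerase below one-fifth of the core plasmid by mass. Divide your total DNA by six to find the ceiling. For 2,400 ng, that is 400 ng, and you might give every sample 300 ng with 2,100 ng of core plasmid.

This figure rests on experience with a single construct, so test it. Take a nuclear mutant, fix its dose, and step polymerase down to zero, replacing it with empty vector. If nuclear scores rise, work at the low end.

Remember also that wild type moves. It can be nuclear early or at low expression, becoming cytoplasmic as it accumulates. Map it across several doses and times, match dose, harvest and antibody for every comparison, and blot to confirm similar expression.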